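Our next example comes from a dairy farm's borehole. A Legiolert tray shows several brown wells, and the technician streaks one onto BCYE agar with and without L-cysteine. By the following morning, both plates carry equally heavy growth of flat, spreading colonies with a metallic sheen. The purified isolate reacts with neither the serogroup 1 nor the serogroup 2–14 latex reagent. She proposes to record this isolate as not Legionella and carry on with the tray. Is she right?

Think about when those two tests can mislead us. Some environmental L. pneumophila grow without cysteine, even on subculture, and also fail to react with latex. They still form typical Legionella colonies, and their growth without cysteine is slower and sparser than their growth with it. We would hold such an isolate as presumptive and settle it by mip qPCR or MALDI-MS.

Now look at her plates. The colonies appeared overnight, they spread, and leaving out cysteine made no difference. Legionella generally needs about three days or more to form its round, ground-glass colonies. She has a fast-growing organism of another kind, so the ordinary reading is right. She can record this isolate as not Legionella without further identification.

She then carries on with the tray, just as she proposed. Her conclusion applies to one isolate, and a fast grower can hide Legionella sharing the same water. The result for the borehole will depend on confirmation of the other positive wells and any positive dilution trays.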